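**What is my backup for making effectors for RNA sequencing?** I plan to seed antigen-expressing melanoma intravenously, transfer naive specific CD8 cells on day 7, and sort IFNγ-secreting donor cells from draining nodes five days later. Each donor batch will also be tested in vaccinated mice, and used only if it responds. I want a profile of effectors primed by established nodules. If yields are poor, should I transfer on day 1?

**Best answer.** Faulty donor cells are the obvious worry, but your vaccination test excludes them.

The trouble is that you'd improve yield by moving next to the procedure that starts the model. Whatever that procedure stirs up can then generate your sample, so you collect more of a different thing. Here, dying injected cells probably activate antigen-presenting cells, and you would label the resulting profile as priming by established nodules.

Scarce effectors may be the real biology. Small nodules, even stable ones, can activate naive CD8 cells in nodes containing no tumor, yet leave most unable to make IFNγ. Published experience is mixed, so find out whether yours do.

Keep day 7. Check CD69 at 24 hours against unchallenged recipients, then dye dilution and IFNγ at five days in parallel mice. If the cells activate and divide, sort the divided donor population whether or not it secretes IFNγ, pooling nodes as needed. Sequence day 1 cells only as a separately labelled positive control, with the same five-day interval.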